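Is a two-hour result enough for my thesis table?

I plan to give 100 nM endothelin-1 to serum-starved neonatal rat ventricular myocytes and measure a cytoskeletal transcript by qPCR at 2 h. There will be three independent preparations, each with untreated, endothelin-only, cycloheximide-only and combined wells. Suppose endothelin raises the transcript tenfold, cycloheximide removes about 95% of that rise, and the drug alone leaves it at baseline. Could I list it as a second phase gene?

Best answer: Your induction would still be almost completely blocked at 2 h, with no response to the drug alone, and that decides the matter.

A lone late harvest causes trouble when it shows no inhibition. In these myocytes, cycloheximide partly suppresses some endothelin-induced transcripts at 1 h but leaves no clear difference by 2 h, so they pass for immediate early genes if you only look late. Drug-triggered signaling may lift their levels, or drug side effects may merely delay their induction. Either way, the misleading reading comes from the treated cultures catching up.

Yours would not have caught up. Other transcripts in this system stay inhibited at 2 h, and you are describing one of those. Nothing is concealing the block, and you are making no claim of resistance.

The usual working criterion for a second phase transcript is more than 80% inhibition with no drug-only effect, and your numbers would meet both parts. Run the 2 h experiment as planned and, with that result, enter the gene as second phase.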